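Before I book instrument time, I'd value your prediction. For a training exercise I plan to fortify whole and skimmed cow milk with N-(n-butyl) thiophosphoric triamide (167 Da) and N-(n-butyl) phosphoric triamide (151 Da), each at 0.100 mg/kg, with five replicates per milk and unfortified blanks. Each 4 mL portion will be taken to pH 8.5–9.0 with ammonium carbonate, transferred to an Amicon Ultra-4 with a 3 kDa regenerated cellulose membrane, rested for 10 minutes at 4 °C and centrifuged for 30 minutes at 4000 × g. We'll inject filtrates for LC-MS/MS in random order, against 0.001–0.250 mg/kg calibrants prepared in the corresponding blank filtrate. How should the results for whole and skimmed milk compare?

My first thought is whether fat, protein or the membrane could hold the analytes back, since calibrants made in filtrate wouldn't correct for that. But both compounds are polar and about twenty times smaller than the cutoff, and regenerated cellulose binds such molecules weakly. Any membrane loss would be shared, and the two milks have similar protein contents. That leaves roughly 4% fat, which could only deplete the filtrate appreciably if these compounds preferred fat to water, and they shouldn't. The mildly alkaline pH also limits hydrolysis. I'd book the time and expect whole and skimmed milk to agree within ordinary replicate scatter, with both analytes near 0.100 mg/kg.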